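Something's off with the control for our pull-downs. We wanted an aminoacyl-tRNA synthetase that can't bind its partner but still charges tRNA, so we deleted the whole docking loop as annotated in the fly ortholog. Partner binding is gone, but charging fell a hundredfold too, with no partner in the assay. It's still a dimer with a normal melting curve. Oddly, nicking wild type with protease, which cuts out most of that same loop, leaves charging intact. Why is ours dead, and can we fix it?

My best bet is that your deletion removed or distorted the base of the loop. Annotated loops can include ordered hinge residues that position the substrate, and losing even one can cripple activity without changing melting or dimerization. The protease probably leaves these behind as short stubs with free ends, whereas you took out everything and joined the flanks. That is usually fixable.

There are three explanations worth separating, likeliest first:

1. The fly boundaries took out residues your enzyme needs. Map the protease cuts by intact mass spectrometry and mark them, with your endpoints, on a tRNA-bound structure of your enzyme or a homolog. Look for substrate contacts that the protease leaves but you removed. Without a structure, align several orthologs and suspect conserved edge residues, especially arginine and lysine.
2. The new junction is strained. Check the distance between the flanking residues in a structure or model of your own enzyme, and bridge it with a glycine and serine linker, allowing about one residue per 3 Å plus two or three spare.
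3. The nicked sample is misleading you. Uncut enzyme could supply the activity, or the excised piece could remain bound. Check for full-length protein on a gel, repurify by gel filtration, and compare initial rates at limiting enzyme, since a charging plateau can hide a large defect.

I'd map the cuts first, then make three constructs in parallel: your present deletion with a linker, a deletion matching the protease cuts, and that smaller deletion with a linker of about six residues. Rescue of the first points to strain, while rescue of only the other two points to missing residues. The last is your best candidate for the control. If one edge residue stands out, also restore it alone in your present deletion and change it to alanine in wild type. An active add-back and an impaired point mutant would pin the defect on that residue. Also test the repurified nicked enzyme in a pull-down, because if it still binds, the stubs may bring partner binding back.

If none of the deletions charges well, keep the loop and make two or three charge reversals or alanine substitutions on its exposed, conserved docking face, away from the hinges. That often makes the cleaner control anyway. Whichever you choose, look for charging within two- to threefold of wild type and background binding at your highest pull-down concentration.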